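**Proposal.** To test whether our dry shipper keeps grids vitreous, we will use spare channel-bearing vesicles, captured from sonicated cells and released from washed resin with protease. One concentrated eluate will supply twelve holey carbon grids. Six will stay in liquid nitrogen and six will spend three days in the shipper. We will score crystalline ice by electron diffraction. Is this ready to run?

**Review.** The eluate reaches the grid with no separation by size, so small contaminants may accompany it. These probably add image background, which would explain why such vesicles can give poor contrast until they are collected from a sizing column's void. In a structural project, that could stall particle alignment.

Your grids may well have that background, but you will align no particles. Residual protein neither mimics nor conceals the sharp diffraction of crystalline ice, and both groups share one sample. Go ahead as written. Freeze all twelve in one session, assign them randomly, and compare areas of similar thickness.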